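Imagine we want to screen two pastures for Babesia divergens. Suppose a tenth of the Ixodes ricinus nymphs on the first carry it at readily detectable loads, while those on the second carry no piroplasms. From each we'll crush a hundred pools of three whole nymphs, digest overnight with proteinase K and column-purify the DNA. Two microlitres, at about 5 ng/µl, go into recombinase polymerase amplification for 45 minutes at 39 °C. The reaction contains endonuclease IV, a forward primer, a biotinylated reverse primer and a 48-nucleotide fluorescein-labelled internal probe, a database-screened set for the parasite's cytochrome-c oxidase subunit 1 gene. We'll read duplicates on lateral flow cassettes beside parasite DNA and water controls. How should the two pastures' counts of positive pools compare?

Nearly all of the roughly 10 ng of DNA in each reaction will come from the ticks, which have their own mitochondrial cytochrome-c oxidase subunit 1 gene in many copies. Since recombinase polymerase amplification runs at low temperature and tolerates some mismatches, we might wonder whether that gene could turn pools from both pastures positive.

For that to happen, tick DNA would have to yield a product carrying both biotin and fluorescein. Both primers would need to bind in the right orientation and spacing, and the 48-nucleotide probe would need to pair between them well enough for endonuclease IV to cut it and allow extension. Ticks are animals and Babesia is an apicomplexan, and their versions of this gene are very different in nucleotide sequence, far beyond the few mismatches the reaction forgives. Our set has also been screened against databases. Abundance will not compensate for poor matches at three separate sites, and 10 ng is a modest background that should not suppress a readily detectable target. We can therefore expect the test lines to follow the parasite.

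The counts then come from the pooling. On the first pasture, each nymph has a 0.9 chance of being uninfected, so a randomly assembled pool of three is negative with probability 0.9 × 0.9 × 0.9, or 0.729. That leaves about 27% of pools positive, slightly fewer than the 30 infected nymphs we expect, because some share a pool. The sampling standard deviation is between four and five pools.

We should see about 27 positive pools from the first pasture, with roughly 18 to 36 being unsurprising, and none or almost none from the second. Duplicates should agree, with parasite DNA giving both test and control lines, and water giving only the control line.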